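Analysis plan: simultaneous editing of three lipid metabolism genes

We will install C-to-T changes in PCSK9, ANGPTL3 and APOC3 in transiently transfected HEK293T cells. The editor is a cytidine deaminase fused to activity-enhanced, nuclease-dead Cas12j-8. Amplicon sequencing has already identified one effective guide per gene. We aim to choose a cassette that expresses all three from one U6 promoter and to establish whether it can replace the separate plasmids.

The primary construct will contain three repeat-spacer units and a terminator, without tRNAs or ribozymes. Although Cas12j requires RuvC to process arrays in vitro, this RuvC-dead editor works about as well with plain arrays as with single guides in HEK293T cells, so such elements would probably add needless length. Because evidence is limited, replicate controls will include each guide alone and the three plasmids mixed, at equal editor and total guide DNA. We will divide array editing by control editing at each target base. Processing elements will be considered only if the array trails the mixture beyond replicate variation.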